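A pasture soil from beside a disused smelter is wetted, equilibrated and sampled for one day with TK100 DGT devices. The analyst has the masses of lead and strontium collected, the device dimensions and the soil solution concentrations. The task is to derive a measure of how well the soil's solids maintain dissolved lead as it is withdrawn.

Lead accumulates by diffusing, with coefficient D, through thickness Δg and area A for time t. Its mass is M = DAtc/Δg, so cDGT = MΔg/(DAt) recovers c, the mean concentration at the sampler face.

Pure removal keeps c at or below csolution, making R = cDGT/csolution a measure of replenishment. But TK100 sends protons back, probably desorbing Pb. The numerator rises, roughly three- to tenfold and most with weak buffering, while the denominator stays unchanged.

Therefore, obtain M with Chelex to calculate R, and retain TK100 for strontium and isotope ratios.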